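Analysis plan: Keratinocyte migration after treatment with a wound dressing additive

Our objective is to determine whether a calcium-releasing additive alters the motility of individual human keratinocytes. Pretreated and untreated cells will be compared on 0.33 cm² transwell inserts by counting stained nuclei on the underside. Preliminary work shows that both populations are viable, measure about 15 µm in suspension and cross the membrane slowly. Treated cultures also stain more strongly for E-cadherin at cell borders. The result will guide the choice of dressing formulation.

The natural first move with slow cells is to load the inserts heavily and incubate for a day or two. Here that could give the wrong direction of effect. The staining suggests stronger cell-cell adhesion, so crowded treated cells may bind together above the membrane and seem slow regardless of their individual ability. Our primary measurement will therefore use sparse cells fixed early.

**Seeding.** Each population will be plated at 2 × 10⁴ cells per insert, with a secondary condition at 2 × 10⁵. From cell number × footprint ÷ membrane area, these give about one tenth and full coverage before spreading.

**Timing.** We will pilot 4, 8 and 16 hours, remaining below the doubling time. Both populations must be included, as untreated cells cannot reveal clumping caused by treatment. Upper surfaces will be photographed before swabbing. The endpoint will be the first time that yields countable migration while both sparse populations are predominantly single cells.

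**Low counts.** We will image complete membranes and increase the number of inserts before considering more cells or longer incubation.

**Calculation.** For every density and time, we will divide mean treated counts by mean untreated counts. Densities will be compared only at equal durations. Similar ratios will argue against a crowding effect. Ratios that shift or fall on opposite sides of one will be presented unpooled, with the sparse ratio representing individual motility.

**Supporting checks.** Dissociated cells will be shaken in nonadhesive dishes for 15 minutes at about 80 rpm, and aggregates of over ten cells counted. If E-cadherin is shed, each population's conditioned medium will be tested below untreated cells, because the soluble form may act differently.

**Scope.** Support for density-dependent reversal is slim, and the paired densities will show whether it occurs in these cells. Sparse seeding cannot assess the collective movement of an epidermal sheet, which would need a separate assay.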